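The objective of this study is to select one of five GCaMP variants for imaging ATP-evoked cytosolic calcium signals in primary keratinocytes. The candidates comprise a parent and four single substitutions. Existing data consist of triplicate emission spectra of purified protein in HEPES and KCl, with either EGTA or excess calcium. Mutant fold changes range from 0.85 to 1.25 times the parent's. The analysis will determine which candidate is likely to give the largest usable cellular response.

No candidate will be excluded on the existing spectra, because they were collected without magnesium. At millimolar concentrations, this ion can elevate calcium-free fluorescence severalfold while saturated output stays constant. The elevation can differ sharply after one substitution, so normalizing to the parent does not remove it, and the present gaps could widen, close or reverse in cytosol.

1. Each protein will be measured at the same concentration under four conditions, crossing zero and saturating calcium with zero and 1 mM free Mg²⁺. Buffers will be held at pH 7.2, and free ion concentrations will account for chelation. A sensitivity analysis will use 0.5 and 2 mM free Mg²⁺.

2. The primary ranking measure will be R = Fsaturated/Fcalcium-free at 1 mM free Mg²⁺. We will also report M, the ratio of calcium-free fluorescence with magnesium to that without. Where saturation is unaffected, R with magnesium will equal R without it divided by M.

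3. Kd, the Hill coefficient n and decay kinetics will be determined in magnesium-containing buffer, because competition may lower apparent calcium affinity.

4. Resting activation will be estimated as θ = cⁿ/(Kdⁿ + cⁿ), assuming resting calcium c of 50–100 nM. Predicted maximum ΔF/F₀ will be R/[1 + (R − 1)θ] − 1. Predictions will be expressed relative to the parent, since absolute cellular responses can fall to half of R − 1 or below.

5. Saturated brightness will be reported as a separate outcome, to identify candidates that gain range but lose usable signal.

6. Leading candidates and the parent will be imaged in parallel in keratinocytes with ATP and ionomycin. Traces with plateaus or non-exponential decays will be flagged for possible saturation before amplitudes or kinetics are compared.

The rationale rests on a small set of related sensors and has not been confirmed by manipulating cellular magnesium. The keratinocyte results will therefore decide the selection if the rankings disagree.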